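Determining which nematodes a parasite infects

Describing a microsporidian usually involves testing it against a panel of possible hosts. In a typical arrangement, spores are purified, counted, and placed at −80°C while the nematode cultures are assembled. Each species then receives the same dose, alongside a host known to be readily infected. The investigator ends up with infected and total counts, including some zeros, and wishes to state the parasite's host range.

The detail that catches a specialist's eye is the stay in the freezer. Stored spores may become unable to infect a species that was only just susceptible, yet retain enough activity for a readily infected host. The control then looks satisfactory while the host range comes out too narrow. Infections obtained with frozen spores are valid, but every zero needs a test with newly purified ones.

1. Propagate the parasite in living nematodes, and arrange for larvae to be ready when the spores are harvested.
2. Purify the spores, filter away worms and eggs, count, and inoculate within the day, without freezing. This step matters most. A short hold on ice is reasonable, although no storage interval has been shown to be safe.
3. Share each preparation equally across the panel, with a permissive host and spore-free controls. Divide a long survey into perhaps three replicate rounds. Every round, and every staggered group, needs a new purification and its own controls.
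4. Test two or more strains of each species, and include a higher dose.
5. Examine animals for meronts and spores after roughly 72 hours at 23°C. Return to negatives at 120 hours.
6. Note spore age and storage history beside the infected and total counts.
7. Describe hosts infected solely by fresh spores as weakly susceptible. For negatives, write "no infection detected" and give the conditions. With none infected among n animals, the 95% upper limit is about 3/n, or 5% for 60 animals, for that inoculum only.

The evidence behind this precaution is slight. It is unclear how quickly activity falls, whether freezing or ageing is responsible, or whether larger doses compensate. To check a stock, test the same preparation fresh and after the intended storage, holding doses and strains constant. Include the poorest host that fresh spores infect, and use it thereafter to monitor sensitivity. Routine infections of permissive hosts can still use frozen aliquots.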